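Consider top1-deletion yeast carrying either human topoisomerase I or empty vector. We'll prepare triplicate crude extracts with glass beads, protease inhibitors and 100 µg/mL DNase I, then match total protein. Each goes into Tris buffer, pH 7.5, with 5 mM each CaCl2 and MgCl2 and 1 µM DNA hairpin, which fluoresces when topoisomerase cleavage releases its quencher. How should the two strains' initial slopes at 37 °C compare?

Your sensor reports separation of fluorophore from quencher, so anything that cuts the hairpin between them can look like topoisomerase. Yeast nucleases or proteins that open the hairpin could contribute, although on their own they might give only a modest background that the empty vector would let you subtract.

The larger concern is the DNase I you are adding. Nothing in the preparation removes it, protease inhibitors won't stop it, and pH 7.5 with calcium and magnesium at 37 °C is close to ideal for it. Even a hundredfold dilution of the extract leaves 1 µg/mL, roughly 30 nM, of an efficient nuclease facing 1 µM hairpin. That should digest much of the sensor within minutes, and faster at more usual dilutions. Topoisomerase would have to release quencher at a comparable rate to stand out, which is unlikely, particularly as cleavage that releases a fragment tends to leave it covalently trapped. An extract with no topoisomerase at all would therefore light up strongly.

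I expect both strains to give steep, roughly equal initial slopes, possibly reaching a plateau before your first reading. Any small difference could simply reflect different DNase carryover after matching protein. Leave out the DNase I and reduce viscosity by shearing and clarification. Then run lysis buffer alone and the empty-vector extract to establish the remaining background, and spike purified topoisomerase into the latter to confirm you can detect it. If yeast nucleases still interfere, try EDTA in place of the divalent ions, which topoisomerase I does not require.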